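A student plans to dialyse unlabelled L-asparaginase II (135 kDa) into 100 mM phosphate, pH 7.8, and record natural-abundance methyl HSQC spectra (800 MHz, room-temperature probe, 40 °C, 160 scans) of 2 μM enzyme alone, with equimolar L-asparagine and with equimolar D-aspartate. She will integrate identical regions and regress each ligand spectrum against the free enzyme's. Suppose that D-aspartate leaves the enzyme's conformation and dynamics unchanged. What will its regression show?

The regression will show a shapeless scatter, with slope and R² near zero, even though the enzyme is unchanged. Both spectra will be essentially noise.

Only 1.1% of carbon is carbon-13. At 2 μM tetramer, with four equivalent subunits, each methyl position provides roughly 90 nM of observable material. A 135 kDa protonated protein also has broad lines and loses signal during the HSQC transfers. Natural-abundance fingerprints of proteins this large generally need around 100 μM or more, usually with a cryoprobe. Since signal-to-noise grows only with the square root of scan number, making up a fiftyfold concentration deficit would take about 2,500 times as many scans.

Identical conformations give a slope and R² near one only when the integrals contain real signal. Here, any correlation would come from shared baseline artefacts, and L-asparagine would give a similarly poor fit that could be mistaken for a structural change. She should concentrate the enzyme substantially or use carbon-13 methyl labelling, then confirm that two free-enzyme spectra correlate well before comparing ligands.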